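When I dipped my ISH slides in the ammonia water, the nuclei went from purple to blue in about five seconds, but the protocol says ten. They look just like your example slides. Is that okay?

Yes, that's fine. Bluing is just a pH-driven color change in the hematoxylin, and it often finishes within a few seconds in thin sections. The ten seconds is a guide, so if the nuclei are evenly blue and match the examples, the step has worked. It has no bearing on hybridization, which is already complete.

Rinse well in water and carry on with mounting. Next time, five or ten seconds will do equally well, but avoid a long soak, as ammonia can loosen sections. If you are using a Fast Red chromogen, dry the slides instead of dehydrating through ethanol, which dissolves the signal.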